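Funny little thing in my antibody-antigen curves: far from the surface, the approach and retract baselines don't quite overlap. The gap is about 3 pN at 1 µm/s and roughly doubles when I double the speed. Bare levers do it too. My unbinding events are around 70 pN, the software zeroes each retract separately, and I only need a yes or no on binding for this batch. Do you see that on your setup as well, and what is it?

That's hydrodynamic drag on the cantilever, and although I don't have a setup of my own, it's normal for any AFM working in liquid. The buffer resists the lever's motion, bending it one way on approach and the other way on retract. Drag is proportional to velocity, which is why the gap doubles with speed, and seeing it on bare levers shows that it has nothing to do with your antibody.

You don't need to change anything for this batch. With equal approach and retract speeds, a 3 pN gap means about 1.5 pN in each direction, or roughly 2% of your 70 pN events. Zeroing each retract on its own baseline takes care of the offset, and any residual error is far too small to change a yes or no call.

Drag would only deserve attention if you later wanted accurate rupture forces at around 10 µm/s or more, where the gap would reach 30 pN and upwards. At that point you could correct for it using a drag coefficient measured near the surface, or use a smaller lever.

For now, carry on at 1 µm/s. The most useful check on your binding call is that the event frequency drops when you block with free antigen or move to a surface without it.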